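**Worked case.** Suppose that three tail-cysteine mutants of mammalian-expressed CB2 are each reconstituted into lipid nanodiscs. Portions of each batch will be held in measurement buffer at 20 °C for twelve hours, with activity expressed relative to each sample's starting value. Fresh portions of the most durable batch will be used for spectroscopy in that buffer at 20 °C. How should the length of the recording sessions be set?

Differences in reconstitution yield might seem to spoil the comparison, but they cancel when each sample is referred to its own starting activity. The schedule also rests on a preliminary test predicting later behaviour. Such predictions can fail when a protein changes surroundings in between, because it may come to rely on different stabilising contacts. CB2 tail mutants can swap places in this way between membranes and detergent, where loss of the palmitoylated cysteine becomes costly.

That reversal requires a transfer after the ranking, and this plan has none. Any exposure to detergent precedes the test, and the nanodiscs, buffer and temperature are identical in test and experiment.

The decay curves can therefore be used directly. Decide how much activity the measurement requires, for example 90%, and read off how long the best mutant stays above that level. Schedule sessions within that time, up to the twelve hours tested.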